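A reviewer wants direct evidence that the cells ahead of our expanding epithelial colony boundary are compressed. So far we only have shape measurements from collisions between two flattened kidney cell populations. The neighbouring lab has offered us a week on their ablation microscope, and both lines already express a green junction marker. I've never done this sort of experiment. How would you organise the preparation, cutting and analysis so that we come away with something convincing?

I'd cut junctions ahead of the boundary and compare them with distant ones. Immediate inward movement supports compression, whereas reduced outward recoil only suggests lower tension.

1. Beforehand, plate on glass-bottomed dishes, staggering collisions to give at least three independent preparations. Make sure you can distinguish the lines, using a cell dye if necessary, add a live far-red nuclear stain, and arrange 37°C imaging.
2. Spend day one calibrating with your hosts. Find the lowest power that reliably opens tense junctions, such as those in a sparse colony. Bleached spots refill without breaking. Take stacks to see whether nuclei lie close beneath junctions, since hitting one may cause outward movement that masks compression, though this is uncertain in kidney cells. If they do, choose sites clear of nuclei, check them afterwards, and report hits separately.
3. Record ten seconds before cutting and a minute afterwards, at two or more frames per second.
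4. Aim for 20 to 30 cuts each just ahead of the boundary, behind it and far away. Use separate fields, include sham shots, and record orientation and boundary distance.
5. Add line cuts or circular cuts spanning several cells. These test tissue stress more directly, because individual junctions can remain tense within compressed tissue. An isolated patch should expand if compressed.
6. Track vertices blind in Fiji, subtract baseline movement, and compare signed velocities over the first few seconds, treating preparations as replicates. Later closure may be wound healing.

Analyse the first movies that evening so you can adjust. If the results are ambiguous, monolayer stress microscopy on soft gels is the best fallback.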